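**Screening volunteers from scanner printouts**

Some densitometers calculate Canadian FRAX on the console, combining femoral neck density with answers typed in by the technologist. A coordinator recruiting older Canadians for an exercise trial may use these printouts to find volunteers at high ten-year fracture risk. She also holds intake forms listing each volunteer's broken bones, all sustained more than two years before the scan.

Adjust the printed probabilities before deciding eligibility. The console's calculation treats all fracture histories alike, so it understates risk after vertebral or repeated fractures despite including bone density.

Consider only clinical low-trauma fractures, excluding the skull, neck, hands, ankles and feet. Multiply major osteoporotic probability by 1.3, once, if there was a vertebral fracture or at least two fractures. Multiply hip probability by 1.7 only if there were at least two. A lone hip fracture changes neither figure. Save the printouts, as these factors still lack external validation.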